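A dye that is really in the tube can be scored as almost absent by a network that performed superbly in validation. This can happen when both training and validation use added-up pure-dye signals, probably because the network learns small spectral cues that real mixtures fail to reproduce.

Likewise, a yeast lawn beside a killer strain can grow a late white ring of elongated cells while clearing, death staining and colony counts all report no response. None of these measures shape. In both cases, the checks are built on one premise, and adding more of their kind leaves it untested.

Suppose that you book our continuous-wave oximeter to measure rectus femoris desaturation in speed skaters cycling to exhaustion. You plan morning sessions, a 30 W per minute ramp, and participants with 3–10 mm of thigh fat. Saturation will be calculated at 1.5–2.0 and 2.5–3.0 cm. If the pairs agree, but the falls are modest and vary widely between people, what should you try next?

Like the two synthetic datasets or the three yeast scores, your pairs rest on one premise, here that the sampled tissue is all muscle. Fat changes saturation less, and probably flattens both traces, so some apparent variation in physiology may be variation in covering. Borrowing our frequency-domain instrument would add another test with that weakness.

Agreement does not make dilution small, even in lean skaters. Slopes cancel thin absorbers like pigment, while fat can blunt both pairs alike. You cannot inspect the muscle as directly as a yeast cell, so borrow our calipers and measure adipose thickness at every probe site. Fit each pair's fall against it, reporting the slope and confidence interval. Then compare total hemoglobin, taking a surplus at the long pair to suggest layering. If thicker sites give smaller falls, describe the falls as probably attenuated and include thickness in comparisons between skaters.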